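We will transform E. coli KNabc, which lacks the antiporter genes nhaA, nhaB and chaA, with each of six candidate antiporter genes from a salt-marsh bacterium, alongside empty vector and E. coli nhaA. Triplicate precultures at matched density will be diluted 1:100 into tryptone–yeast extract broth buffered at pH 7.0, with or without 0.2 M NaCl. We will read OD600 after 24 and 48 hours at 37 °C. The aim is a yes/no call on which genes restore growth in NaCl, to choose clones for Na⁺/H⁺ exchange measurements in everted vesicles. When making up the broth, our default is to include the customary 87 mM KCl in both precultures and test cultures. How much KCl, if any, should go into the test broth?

Let's start with why the KCl is there. It replaces the NaCl of ordinary broth so that a sodium-sensitive strain can grow comfortably, with sodium then added as the challenge. That's just how you're using it, but your genes come from a salt-marsh organism, so let's see whether anything changes.

My first thought is that ChaA can export potassium too, so KNabc might be stressed by KCl, and a K⁺/H⁺ antiporter could look like a hit. But that export matters mainly at alkaline pH or under much heavier potassium loads. You're buffered at pH 7.0, and 87 mM is well below the couple of hundred millimolar or more that E. coli keeps inside. Your empty vector without NaCl would also reveal any trouble growing in the base medium.

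What about the two salts together? They come to 0.287 M, or a little over 0.5 osmolar, plus the broth. E. coli handles that readily, so failure to grow should reflect sodium toxicity.

Could potassium compete with sodium at a candidate transporter and hide it? It might slow one that carries both ions. But an exporter picks up its substrate from the cytoplasm, where potassium will be abundant whether you add KCl or not, so omitting it wouldn't remove that competition.

Then there's the opposite worry, that potassium softens the sodium stress enough to let everything grow. It can't replace the missing exporters, though, so I'd expect 0.2 M NaCl to remain restrictive, and your empty vector and nhaA cultures will show that separation directly at both readings. A candidate might help indirectly, say by improving potassium uptake, but that advantage should be greater when potassium is scarcer. Besides, the vesicle measurements will establish whether each hit really exchanges Na⁺ for H⁺.

So I can't see anything you'd gain by changing the recipe. Put 87 mM KCl in the test broth, both with and without NaCl, just as in the precultures.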